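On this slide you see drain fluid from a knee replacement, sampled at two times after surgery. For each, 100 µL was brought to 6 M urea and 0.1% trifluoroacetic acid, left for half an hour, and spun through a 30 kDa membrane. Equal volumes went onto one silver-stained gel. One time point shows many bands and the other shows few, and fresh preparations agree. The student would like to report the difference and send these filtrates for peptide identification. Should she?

A lane like this arises in two stages. The wound supplies the peptides, and the preparation determines which of them get through the membrane to be stained. A thin pattern can originate at either stage.

The preparation becomes the prime suspect when wound fluid has been filtered in nothing but urea. Recovery is then poor, on the gel and in the mass spectrometer alike, and you would go back and extract with RapiGest or trifluoroacetic acid before saying anything about the wound.

Now look at what went into her tubes. The acid was there at 0.1%, ahead of filtration, at both time points. She used the full input volume, and the very same buffer gave a crowded lane next door. She has no reason to extract again.

So yes, she should report that one time point gives a sparser peptide pattern, and carry on. She acidifies 80 µL of each filtrate with 5 µL of 10% formic acid, desalts it, and runs it undigested, with the usual replicates before declaring any individual peptide absent.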